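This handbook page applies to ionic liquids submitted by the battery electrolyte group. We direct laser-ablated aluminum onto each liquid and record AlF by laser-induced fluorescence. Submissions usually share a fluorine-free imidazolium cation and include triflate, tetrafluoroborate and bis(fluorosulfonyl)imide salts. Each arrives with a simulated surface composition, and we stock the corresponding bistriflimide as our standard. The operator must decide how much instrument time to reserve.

Most operators would first scale the standard's signal by simulated fluorine exposure. That can overestimate the signal more than tenfold, even between anions with the same fluorinated groups.

1. Assign each anion a measured signal ratio, r, against the standard, because anion chemistry can overwhelm exposure. Begin with 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate, despite the latter's low exposure. Confirm both here, since they derive from a single apparatus.
2. Pilot any anion lacking a measured ratio, including bis(fluorosulfonyl)imide. Allow for less than a tenth of the exposure prediction, because resemblance to bistriflimide guarantees nothing.
3. Reserve the standard's averaging time multiplied by 1/r for signal shot noise, or 1/r² for dominant background. This preserves signal-to-noise.
4. Start weak samples at high fluence, since they may otherwise be unquantifiable. Alternate with the standard at that fluence to track drift.
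5. Integrate over probe delay, ending before wall-scattered AlF returns, so that returning molecules do not inflate the yield.
6. Repeat surprisingly weak samples using another supplier's liquid, checked by proton and fluorine NMR, to test for a bad batch.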